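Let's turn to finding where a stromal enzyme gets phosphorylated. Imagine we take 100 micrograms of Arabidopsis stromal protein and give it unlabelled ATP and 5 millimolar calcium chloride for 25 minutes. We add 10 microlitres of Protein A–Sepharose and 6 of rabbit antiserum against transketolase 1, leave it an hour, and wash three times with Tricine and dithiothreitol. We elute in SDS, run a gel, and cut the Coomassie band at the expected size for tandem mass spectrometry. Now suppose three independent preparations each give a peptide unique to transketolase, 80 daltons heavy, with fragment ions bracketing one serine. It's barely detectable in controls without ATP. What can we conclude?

An extra 80 daltons is the signature of phosphate, but sulfate adds almost exactly the same mass, so we should ask whether we could be confusing them. The two differ by only about 0.01 dalton. For sulfate to explain our result, though, it would have to appear on the same serine in three preparations, and only in quantity when we supplied ATP. Enzymatic protein sulfation mainly targets tyrosines in the secretory pathway, which makes it a poor candidate in stroma. Sulfate also tends to fall off during fragmentation, whereas we have ions that locate the added mass. Transfer of phosphate from ATP explains all of this directly.

We can therefore accept the assignment. The unique peptide identifies the protein as transketolase, whatever else shares the gel slice, and the bracketing ions identify the residue. The faint signal without ATP tells us that most of the modification arose during our incubation. We conclude that a kinase activity in the stromal extract phosphorylates transketolase on that serine under these conditions.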